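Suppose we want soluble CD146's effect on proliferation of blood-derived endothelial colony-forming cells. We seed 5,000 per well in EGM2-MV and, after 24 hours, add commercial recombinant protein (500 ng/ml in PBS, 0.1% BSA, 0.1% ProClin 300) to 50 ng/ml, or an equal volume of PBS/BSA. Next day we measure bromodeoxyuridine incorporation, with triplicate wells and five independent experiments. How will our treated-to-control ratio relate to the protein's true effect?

Our ratio will fall below the protein's true effect, probably well below one, even if CD146 stimulates proliferation. When we ask what else the preparation delivers, we find a preservative that the control lacks. Going from 500 to 50 ng/ml is only a tenfold dilution, so treated wells receive 0.01% ProClin 300. The product contains about 3% isothiazolinones, giving roughly 3 µg/ml, or 20 µM, of these biocides. They react with cellular thiols, and a day at that concentration is likely to arrest or kill sparsely seeded endothelial cells. Serum will consume some, but we cannot expect it to protect them. Bromodeoxyuridine incorporation will drop, and five independent experiments will simply reproduce the same bias.

We should use preservative-free CD146, or remove the ProClin by buffer exchange and recheck the protein concentration. Adding 0.01% ProClin to control wells would reveal the preservative's effect, but it would not rescue the experiment, because poisoned cells cannot tell us how healthy ones respond to CD146.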